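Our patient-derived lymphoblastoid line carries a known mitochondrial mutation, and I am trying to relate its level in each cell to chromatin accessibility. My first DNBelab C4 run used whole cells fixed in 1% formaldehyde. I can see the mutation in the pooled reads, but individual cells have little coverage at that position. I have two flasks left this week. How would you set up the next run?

Change the fixative before titrating it or buying more reads. Formaldehyde suits C4 poorly, conceivably because its crosslinks stall the polymerase once cells are encapsulated. Methanol avoids crosslinking and may roughly triple your mitochondrial fraction while sharpening signal at transcription start sites.

Give the washed pellet 1 mL of ice-cold absolute methanol, resuspend, and keep it on ice for 10 minutes. Wash with cold PBS, then continue through 0.1% NP-40 permeabilization, washing and tagmentation. Few cell types have been examined, so compare against your first library at matched depth.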